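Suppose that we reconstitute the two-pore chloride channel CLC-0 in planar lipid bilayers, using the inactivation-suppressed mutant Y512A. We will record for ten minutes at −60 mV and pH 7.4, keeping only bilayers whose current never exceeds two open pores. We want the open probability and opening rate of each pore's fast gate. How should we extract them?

The usual fear is a second channel in the bilayer, but ten minutes without a third open pore makes that very unlikely. Less secure is the reliance on one substitution to abolish a whole process. Such changes often just weaken their target, and whatever survives is credited to something else. In fly larvae, a repressor meant to darken all cells outside genetically marked clones leaves the larval optic nerve glowing, for unknown reasons, and the nerve can be scored as a clone's stray axon.

Here the supposedly silent process is inactivation, in which a slow gate shuts both pores together. Its closures would be scored as fast gates taking a long time to reopen. If they filled a tenth of the record, a true open probability of 0.60 would read 0.54, and the opening rate would be about 20% low.

Y512A is known to inactivate roughly once a second at this voltage and pH, sometimes for under 200 ms, which is too brief to sort by eye. Bilayers may change the timing, so plot the cumulative zero-current dwell distribution on semilogarithmic axes and look for a tail above the initial straight portion. Fit that portion for its time constant, τ₀. Before calculating anything else, remove every zero-current event longer than 5τ₀, or 50 ms if τ₀ is 10 ms, discarding both its duration and its entry and exit transitions.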